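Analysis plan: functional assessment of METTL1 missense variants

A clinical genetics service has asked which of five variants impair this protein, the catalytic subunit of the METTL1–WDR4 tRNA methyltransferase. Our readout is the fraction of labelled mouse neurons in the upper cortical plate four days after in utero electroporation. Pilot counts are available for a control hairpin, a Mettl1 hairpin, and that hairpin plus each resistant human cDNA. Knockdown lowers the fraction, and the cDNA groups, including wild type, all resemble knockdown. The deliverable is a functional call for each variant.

Calls made from the pilot would label all five variants damaging, or dismiss the hairpin as off-target, and neither conclusion is justified. METTL1 needs WDR4 to function. Although WDR4 was not targeted, too little may be free to support the added protein. No variant will therefore be scored until wild type rescues.

**Stage 1 will establish rescue with both subunits.** We will compare the non-targeting control with knockdown plus empty vector, METTL1, WDR4, or METTL1 and WDR4 together. The cDNAs will share a promoter, and total DNA will be constant. WDR4 and the pair will also be given without knockdown to reveal overexpression effects. Recovery with the pair alone will support a specific, partner-dependent defect, which Wdr4 knockdown should reproduce.

Support for this design comes from limited work on another complex, so we will also measure soluble and total METTL1 with and without added WDR4. If a soluble, well-expressed pair fails across doses, we will suspend variant testing and reassess the hairpin.

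**Stage 2 will fix the dose.** With WDR4 present, we will titrate METTL1 plasmid in small steps and adopt the lowest concentration that rescues fully. Catalytically inactive METTL1 plus WDR4 will show whether the readout depends on enzyme activity.

**Stage 3 will test the variants.** Each will be co-expressed with WDR4 at a protein level comparable to wild type. Counts will be made blind at four days, since a delay may resolve after birth. The embryo will be the unit of analysis, and each variant will be compared with knockdown, control and wild-type rescue.

**Stage 4 will assign the calls.** We will report rescue as full, partial or absent, with confidence intervals, beside separate measurements of solubility and methyltransferase activity. Full rescue will not be reported as benign, because abundant WDR4 could conceal poor stability.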